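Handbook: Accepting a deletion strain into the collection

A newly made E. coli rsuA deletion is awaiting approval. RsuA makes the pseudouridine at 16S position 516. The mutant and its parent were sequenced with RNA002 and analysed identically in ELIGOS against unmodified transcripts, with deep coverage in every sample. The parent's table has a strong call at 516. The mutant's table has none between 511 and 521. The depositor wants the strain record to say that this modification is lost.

Read this missing call as evidence of loss and carry out the ordinary acceptance checks.

Absent calls mislead when wild type gives no signal at that site either. With this workflow, that normally applies to the three m5C sites, m4Cm1402 and 23S m6A1618. Visibility belongs to the individual site: m6A2030 is normally called despite sharing A1618's chemistry, so its disappearance suggests reduced RlmJ methylation. Here the parent shows position 516 clearly, so there is no blind spot to allow for.

1. Record the thresholds used for both strains. Our starting values are an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, tuned on known parental sites. The ratio divides the native error-to-correct ratio by the transcript's. Recording these lets others reproduce the calls.
2. Save the coverage and calls from 511 to 521. Modifications can disturb bases about five nucleotides away, so the empty window shows that no displaced call was overlooked.
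3. Compare the raw error rates, because a cutoff hides the size of a change. A transcript-like rate supports loss, an intermediate one suggests partial modification, and a parent-like one suggests a threshold artefact. Do not convert these semiquantitative rates into percentages modified.
4. Verify the rsuA locus by PCR and sequencing. This ties the RNA result to the intended deletion.
5. Obtain the usual site-specific confirmation, such as CMC primer extension for pseudouridine. Include a complemented strain if available, since restoration links the effect to the gene.
6. Enter the loss in the record when these checks agree. Nothing here calls for an undetermined label.

Laboratories report mixed results on which sites are visible. For future deposits, check the parent's table again, particularly after changing the kit or software.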